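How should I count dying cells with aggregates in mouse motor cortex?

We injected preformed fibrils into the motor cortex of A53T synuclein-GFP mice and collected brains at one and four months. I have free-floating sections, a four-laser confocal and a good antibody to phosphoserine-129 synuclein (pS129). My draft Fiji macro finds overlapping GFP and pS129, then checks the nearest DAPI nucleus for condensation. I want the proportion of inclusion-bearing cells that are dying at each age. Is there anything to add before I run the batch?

Best answer: Take pS129 out of the detection step and find inclusions from GFP morphology alone. A small share of inclusions in this line does not stain for pS129, and those often belong to cells with pyknotic nuclei. Your macro would lose few inclusions but could lose much of the death. GFP is a sound starting point because these bodies correspond to fibrils ultrastructurally, while free GFP is not appreciably drawn into them.

Here is how I would run it.

1. Collect stacks with DAPI on 405 nm, native GFP on 488 nm, a cell marker on 561 nm and pS129 on 640 nm. Alternate NeuN, GFAP and Iba1 between neighboring sections.
2. Keep the far-red display off when picking fields and objects. Accept intense, compact or flame-shaped GFP, which often comes with loss of nuclear fluorescence. Drop any circularity filter. Tune size and intensity on unseeded transgenic tissue until diffuse somata and presynaptic puncta are rejected.
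3. Match somatic inclusions to nuclei in 3D, since the nearest nucleus in a projection may be a neighbor's. Score pyknosis, pS129 and identity independently, and keep unlabeled cells.
4. For each mouse, divide pyknotic inclusion-bearing cells by all GFP-defined inclusion-bearing cells. Break that down by pS129 status and cell type.
5. Verify the calls, particularly the negatives. Anti-GFP in another channel excludes autofluorescence, X-34 or ubiquitin supports aggregation, and TUNEL or cleaved caspase-3 supports death. X-34 needs its own sections because it overlaps DAPI.

Pay attention to GFAP at four months, when astrocytes may hold most inclusions. They can persist for months, whereas neurons typically last about a week after forming one, so pooled pyknosis can fall despite severe neuronal loss.

These patterns come from one strongly overexpressing line, and the link between missing pS129 and pyknosis is qualitative and unexplained. Step 4 will show its strength in your tissue.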